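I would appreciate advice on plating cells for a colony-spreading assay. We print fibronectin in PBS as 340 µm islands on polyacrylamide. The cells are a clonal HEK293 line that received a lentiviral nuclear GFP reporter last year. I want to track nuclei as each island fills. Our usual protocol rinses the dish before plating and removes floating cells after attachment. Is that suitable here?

Your reporter is already integrated in every cell, and the printed islands contain only fibronectin. Rinsing becomes a concern when islands carry different dried vectors, because it can spread constructs to their neighbours. Your dish has no vector to spread, so follow your usual protocol. Rinse with PBS, plate the cells, and wait until they have attached. Then gently wash away the floaters, add fresh medium and begin tracking. Removing those cells also keeps late arrivals and drifting fluorescent nuclei from confusing your tracks.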